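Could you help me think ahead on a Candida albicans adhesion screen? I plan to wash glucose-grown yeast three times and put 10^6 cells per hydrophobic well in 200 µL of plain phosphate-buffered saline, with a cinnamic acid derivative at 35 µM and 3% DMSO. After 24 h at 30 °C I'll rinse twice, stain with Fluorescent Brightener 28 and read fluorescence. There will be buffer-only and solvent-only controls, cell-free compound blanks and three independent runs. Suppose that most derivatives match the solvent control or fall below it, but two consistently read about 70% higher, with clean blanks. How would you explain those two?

The signal begins with a million washed cells, so the first question is whether they could multiply on the compound. Each well contains 7 nmol, or roughly 1–1.5 µg, against roughly 15–20 µg of yeast dry mass. Even complete assimilation at a generous 50% yield would add only about 3–5%, and PBS supplies no nitrogen. Feeding cannot explain 70%. Any residual division on internal reserves, or effect of DMSO, is shared by the solvent control.

The cells then settle and either stay attached or leave in the rinses. This step has ample room for a 70% change, since retention need only rise from, say, 20% to 34%. A derivative that adsorbs to the wall or plastic, or promotes clumping, could do that.

Finally, retained cells become fluorescence. Wall stress could increase chitin and dye binding, or a fluorescent derivative could remain in the cells, and cell-free blanks would miss both. However, starved cells have limited resources for building that much extra wall, and the compound left after rinsing would have to rival a very bright stain. Both are less likely than altered retention.

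The likeliest explanation is that these two derivatives really do leave more cells attached, through stronger surface adhesion or aggregation, without meaningful growth. They should be reported as increasing adhesion under these conditions, which does not establish biofilm promotion. Microscopy of the rinsed wells would distinguish single cells from clumps and confirm that cell number, rather than brightness per cell, has risen.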